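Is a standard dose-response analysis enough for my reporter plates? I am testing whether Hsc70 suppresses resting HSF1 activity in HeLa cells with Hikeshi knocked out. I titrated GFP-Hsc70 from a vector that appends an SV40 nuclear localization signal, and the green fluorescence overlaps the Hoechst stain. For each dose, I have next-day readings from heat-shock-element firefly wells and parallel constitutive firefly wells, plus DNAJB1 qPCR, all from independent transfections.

Most people would start by plotting normalized luminescence against plasmid dose and looking for a decline, and that is the right choice here.

The time to distrust that plot is when Hsc70 has no effective way into the nucleus. Overexpressed without a targeting signal in a Hikeshi knockout, it sits mostly beside cytoplasmic luciferase and may increase the light by helping the enzyme last. Your vector supplies a signal recognized by importin-α/β, and your images confirm that the protein reached the compartment containing HSF1.

After subtracting blanks, divide the heat-shock-element reading by the constitutive reading at the matching dose. Set the control without added Hsc70 to one within each transfection, then plot the replicates and estimate the trend with a confidence interval. Analyze DNAJB1 against a stable reference gene as you normally would.

If reporter activity and the transcript decrease together, report that nuclear Hsc70 represses basal HSF1 activity in these cells. Nothing you describe calls for redesigning the experiment.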